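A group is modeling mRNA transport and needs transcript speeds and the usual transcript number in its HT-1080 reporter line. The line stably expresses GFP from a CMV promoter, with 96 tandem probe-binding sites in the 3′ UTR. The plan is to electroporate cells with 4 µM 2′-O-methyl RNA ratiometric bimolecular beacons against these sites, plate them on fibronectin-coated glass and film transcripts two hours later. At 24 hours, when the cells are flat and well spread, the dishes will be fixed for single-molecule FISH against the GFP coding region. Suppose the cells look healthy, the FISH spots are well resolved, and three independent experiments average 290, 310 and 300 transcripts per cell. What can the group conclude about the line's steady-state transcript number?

The three averages agree closely, the spots are resolved and the cells look healthy, so the counting itself gives little cause for worry. Flat cells reduce overlap between spots. The FISH probes also recognize the coding region, so beacons sitting in the 3′ UTR should not compete with them, and leftover fragments containing only the repeats should not be counted.

FISH is normally taken as a measure of usual abundance because the cells are undisturbed until the fixative arrives. Here, though, the counted cells were electroporated and then lived for a day with beacons able to occupy up to 96 sites on each transcript. Transcript number depends on the balance of production and decay, and a day is long enough for a change in either to shift it.

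Electroporation and replating could alter CMV promoter activity, although much of that stress may have passed by 24 hours. The beacons concern me more because they may persist. Their 2′-O-methyl chemistry does not support RNase H cleavage, which makes that route to loss unlikely. However, turning a long stretch of UTR into duplex could obstruct nucleases or displace regulatory proteins. I would lean toward stabilization and an inflated count, but neither the direction nor the existence of an effect is established.

Healthy appearance cannot settle this, since a cell could carry twice as much GFP message and look normal. Nor can the agreement among experiments, because all three received the same treatment. The movies at two hours leave much less time for accumulation, so the count may not even describe the cells as they were filmed.

The group can conclude that these cells contain about 300 transcripts a day after beacon delivery, but cannot yet call that the line's steady state. I am confident about that limit and unsure how large any bias is. I would run the same FISH on cells given neither electroporation nor beacons, plated alongside a treated dish, and use the untreated count in the model.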